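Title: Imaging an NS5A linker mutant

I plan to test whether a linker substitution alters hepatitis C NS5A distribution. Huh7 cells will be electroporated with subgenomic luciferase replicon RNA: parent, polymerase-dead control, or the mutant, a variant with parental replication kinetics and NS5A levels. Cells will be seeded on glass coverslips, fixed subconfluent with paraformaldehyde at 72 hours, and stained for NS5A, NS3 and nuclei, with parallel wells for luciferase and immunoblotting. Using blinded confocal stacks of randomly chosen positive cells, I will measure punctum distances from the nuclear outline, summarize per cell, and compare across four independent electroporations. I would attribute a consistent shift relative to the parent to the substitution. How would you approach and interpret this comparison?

NS5A distribution depends partly on how much replication and membrane remodeling a cell supports, so a weakened mutant could look relocalized simply because it is at an earlier stage. Your variant has parental kinetics and NS5A levels, however, and the parallel luciferase and immunoblots will show whether that holds in these experiments. This also makes it unlikely that choosing positive cells selects very different populations for the two constructs.

Protein translated from input RNA could confuse an early measurement. By 72 hours it should have largely decayed, and the polymerase-dead control will show what remains. A linker substitution could alter an antibody epitope, but comparable NS5A detection argues against a large effect, and NS3 provides an independent view of the positive cells and their puncta.

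Distance from the nucleus is also sensitive to cell shape, and Huh7 cells vary considerably in how far they spread. Here both constructs go into the same line and are fixed subconfluent at the same time, so that variation should mainly add noise. Per-cell summaries prevent large cells with many puncta from dominating. Paraformaldehyde is suitable for the membranes and lipid droplets with which NS5A associates.

The remaining limit concerns scope. A subgenomic replicon lacks core, which recruits NS5A to lipid droplets during assembly, so an assembly-specific change could go unseen. NS5A puncta are also not all active replication sites. Neither point undermines the comparison you propose.

I would go ahead as planned. I am fairly confident that a consistent shift across the four electroporations can be attributed to the substitution and described as altered NS5A distribution in replicon-bearing Huh7 cells at 72 hours. Your NS3 channel will help indicate whether the shift involves the replicase more broadly or mainly NS5A.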